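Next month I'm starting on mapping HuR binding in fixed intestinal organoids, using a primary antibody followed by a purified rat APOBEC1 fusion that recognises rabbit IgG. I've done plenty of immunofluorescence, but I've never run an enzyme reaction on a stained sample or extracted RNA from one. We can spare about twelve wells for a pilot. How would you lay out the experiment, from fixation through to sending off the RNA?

Treat it as RNase-free immunofluorescence with a low-salt enzyme incubation added, since PBS can shut this enzyme off. That may not hold for every fusion, so first check yours on a test RNA at 20, 75 and 150 mM final NaCl. I'd use three wells each for rabbit anti-HuR, rabbit IgG and enzyme alone, two without enzyme, and one for imaging. These are starting conditions.

1. Release organoids with cold recovery solution, since Matrigel traps reagents. Use BSA-coated tips.
2. Fix in cold methanol for 10 to 15 minutes, which preserves extractable RNA, then rehydrate.
3. Block in PBS with 0.1% Triton and 1% RNase-free BSA. Skip serum, and include RNase inhibitor from here on.
4. Add primary overnight at 4°C at your usual dilution, then wash three times. Check the imaging well for mainly nuclear staining throughout.
5. Bind the fusion for one to two hours in ice-cold PBS to hold off editing, then wash thoroughly in the same, since free enzyme creates background.
6. Rinse twice in cold 20 mM Tris pH 7.5, 20 mM NaCl and 5 mM DTT, without EDTA, then incubate in it overnight at 37°C.
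7. Extract with TRIzol and a micro column, including DNase.
8. Check yield and fragment size, ideally with over half above 200 nucleotides. Ship on dry ice for stranded, rRNA-depleted sequencing at about 40 million reads each.

Before shipping, amplify a known HuR target, such as the ACTB 3′ UTR, and look for editing above IgG by amplicon sequencing. If methanol spoils staining, try light formaldehyde fixation with an FFPE extraction kit.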